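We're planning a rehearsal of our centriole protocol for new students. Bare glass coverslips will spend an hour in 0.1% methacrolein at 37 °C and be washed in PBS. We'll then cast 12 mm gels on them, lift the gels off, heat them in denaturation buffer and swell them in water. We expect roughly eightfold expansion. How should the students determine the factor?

An hour is a liberal allowance for a reactive step, and overdoing such steps can reduce the very result they support. In cultured cells, methacrolein beyond 7–10 minutes leaves centrioles lagging behind the gel, about 15% smaller at 20 minutes and a third smaller at three hours. The gel's outline then overstates their expansion.

That effect, probably overfixation, needs a biological structure to act on. Your coverslips are bare, so there is only gel to measure. Have the students record each gel's diameter after casting, change the water until swelling stops, and measure again with a ruler. The final diameter divided by the starting diameter is their expansion factor.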